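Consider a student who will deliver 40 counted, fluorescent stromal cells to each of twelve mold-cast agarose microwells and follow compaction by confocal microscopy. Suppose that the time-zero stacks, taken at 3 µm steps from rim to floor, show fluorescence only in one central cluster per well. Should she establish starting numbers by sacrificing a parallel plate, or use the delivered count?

An input is being offered as a measure of what arrived, which fails whenever part of it is held up on the way. Agarose torn by mold removal can do this, apparently retaining 10–50% of cells, largely for days, even when the mold is polished. A delivered count is thus ordinarily an upper limit.

For it to be an overestimate, though, the missing cells must be somewhere outside the cluster. These stacks span every wall, in steps smaller than a cell, and reveal none. Collection is complete in the very wells being studied, so a parallel plate would add nothing. She should record 40 as the starting number and proceed.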